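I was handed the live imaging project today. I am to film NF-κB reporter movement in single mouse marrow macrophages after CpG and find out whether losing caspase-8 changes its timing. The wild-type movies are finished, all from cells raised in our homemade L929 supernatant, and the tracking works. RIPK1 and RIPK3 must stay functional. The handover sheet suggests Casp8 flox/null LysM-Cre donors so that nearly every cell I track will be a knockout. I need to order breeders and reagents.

I could end up filming only cells that escaped Cre. With flox/null, one excision may remove caspase-8 while progenitors still need it, killing the cells I want. Requiring two may delay the loss enough. I will therefore breed flox/flox LysM-Cre donors and replace L929 with 100 ng/mL recombinant M-CSF, for Cre-negative littermates too. That should make necroptosis blockade unnecessary. The explanation is unproven and labs report mixed success, so before booking the microscope I will check yield and confirm deletion in the mature cells by PCR and immunoblot.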